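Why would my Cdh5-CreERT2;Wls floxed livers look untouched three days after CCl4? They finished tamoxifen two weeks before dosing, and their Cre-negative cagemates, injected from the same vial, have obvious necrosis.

Most likely they were barely injured, if at all. Endothelial Wnts maintain pericentral Cyp2e1, which makes CCl4 toxic, so deleting Wls beforehand can prevent visible damage. A few Cyp2e1-positive layers may remain, perhaps activating too little to die.

- Stain Cyp2e1 and glutamine synthetase, ideally in undosed, tamoxifen-treated mice of both genotypes. Expect a narrow Cyp2e1 band and little glutamine synthetase in mutants.
- If zonation is normal, consider failed deletion and missed injections, especially with only one or two mice.
- Repeat with ALT and histology at 24 to 48 hours, since slight or transient injury remains possible.

To study repair, give CCl4 first, then three daily tamoxifen doses, although deletion may lag behind peak proliferation. Treat Cre-only controls identically, include both genotypes without CCl4, and confirm similar day 2 ALT so later differences reflect repair. Alternatives are partial hepatectomy or allyl alcohol, which injures periportally without needing Cyp2e1. Acetaminophen also needs Cyp2e1, so may have the same problem. I wouldn't raise the dose, since your controls would suffer most.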